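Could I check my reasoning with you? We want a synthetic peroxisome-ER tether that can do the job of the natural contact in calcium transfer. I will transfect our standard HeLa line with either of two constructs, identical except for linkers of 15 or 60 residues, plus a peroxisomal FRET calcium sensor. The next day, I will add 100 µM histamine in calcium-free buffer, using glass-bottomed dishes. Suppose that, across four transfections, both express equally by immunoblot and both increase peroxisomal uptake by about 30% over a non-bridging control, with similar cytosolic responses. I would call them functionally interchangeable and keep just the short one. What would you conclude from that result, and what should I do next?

Start with what your comparison handles well. Similar cytosolic responses make it unlikely that one construct simply releases more calcium, and calcium-free buffer largely removes entry from outside. The non-bridging control accounts for putting extra protein on a membrane. An immunoblot averages over cells and says nothing about location, but a repeatable gain over that control suggests that enough of each construct reaches the right place. A saturated sensor could flatten a difference, although nothing you describe points to that.

Now consider what the two sets of cells have in common. Both are ordinary HeLa cells, whose peroxisomes were already extensively attached to the ER before transfection, largely through ACBD5 binding to VAP proteins. Those attachments remain during your measurement. Each synthetic tether is therefore being asked to add to a working contact, whereas your goal is a tether that can do the job itself.

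That distinction matters especially for linker length. If natural tethers set the membrane spacing and organise the transfer site, either construct might just enlarge or stabilise that site, giving the same 30% gain. With the natural tether gone, the linker would have more influence on spacing, and the short one might hold the membranes too tightly or fail to capture them. The two might also still perform equally. Your control cannot tell you, because it has the natural contacts too, and more transfections would only sharpen the same limited comparison.

I would conclude that both enhance uptake similarly when natural contacts are present. I am confident this leaves replacement untested, so discarding the long one risks losing the better tether. Keep both and repeat the assay in ACBD5 knockout cells, with parental cells as the benchmark. Confirm that knockout cells carrying the non-bridging control have reduced uptake, then compare how fully each tether restores it.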